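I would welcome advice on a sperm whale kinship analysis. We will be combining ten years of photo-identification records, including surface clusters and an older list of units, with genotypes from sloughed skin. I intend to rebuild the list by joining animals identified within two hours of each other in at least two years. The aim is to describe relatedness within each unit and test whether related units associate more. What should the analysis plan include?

A quick rebuild could present whales that are often seen apart as one cohesive unit, hiding a merger or subdivision. Your rule never counts time apart. This is known to happen in one Eastern Caribbean population, so check for it in yours.

Keep the older labels. For each well-observed year, calculate half-weight indices, 2x/(a+b), where x counts days sharing a cluster, and a and b count each whale's identification days. Eigenvector modularity above about 0.3 suggests subsets.

Using subsets from the older list or another year, compare yearly same-day identification rates between and within them, omitting mother–calf pairs. Much lower rates between them show a gap, which could reflect either true separation or one scattered, partly photographed unit.

Without a gap, keep the unit. If formerly distinct units steadily converge, a workable choice is to retain both labels and date the merger. Otherwise, first try one unit with labelled subsets. Run kinship tests pooled and split. Because one related, merging pair can supply most of a weak trend, repeat the between-unit test without any such pair.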